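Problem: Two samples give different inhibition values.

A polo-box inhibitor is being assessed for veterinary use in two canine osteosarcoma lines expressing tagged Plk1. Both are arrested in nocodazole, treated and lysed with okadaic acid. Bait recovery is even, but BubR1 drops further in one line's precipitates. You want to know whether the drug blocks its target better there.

BubR1 recovery depends on Cdk1 priming as well as a free polo-box domain. Plk1 inhibition probably weakens that priming, and can roughly halve recovery without competition, despite both additives.

Compare the lines using phosphorylated PBIP1/CENP-U, which Plk1 primes itself. Normalize its shifted band to bait and calculate 1 − treated/vehicle, confirming that this band persists in the inputs. Repeat with a drug-resistant bait that still binds phosphopeptide. Losses there are indirect or off-target. Evidence is sparse and inconsistent between labs, so test BubR1 on that bait in each line.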